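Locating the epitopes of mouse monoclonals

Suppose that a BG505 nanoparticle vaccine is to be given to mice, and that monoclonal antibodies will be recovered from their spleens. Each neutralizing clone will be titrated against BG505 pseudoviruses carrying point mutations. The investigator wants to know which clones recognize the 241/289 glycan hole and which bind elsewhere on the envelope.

Filling the hole with the 289 glycan (P291S) seems a direct test. However, that substitution also stops some guinea pig antibodies against neighboring C3/V4. Whether mouse clones can mislead in this way is unknown, so the design should allow for it.

Titrate each clone in duplicate against the parent, the individual knock-ins S241N, P291S and T465N, and mutants at 339, 363, 392, 357–360 and 396. Include VRC01, and investigate any mutant that markedly changes its potency.

A clone that loses activity against S241N and P291S but withstands most C3/V4 changes is a hole candidate. It needs imaging, because S241N also blocks certain fusion-peptide antibodies. Sensitivity at 357–360 or 396 indicates only the C3 region, since C3/465 antibodies share it, and T465N cannot settle an assignment by itself. Dependence on glycans 339/392 suggests C3/V4 recognition like that in guinea pigs. Some mouse C3/V4/V5 antibodies scarcely need those glycans, so tolerance of their removal leaves that region open.

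Classify each mouse clone from its complete profile, and send the hole candidates for negative-stain electron microscopy.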